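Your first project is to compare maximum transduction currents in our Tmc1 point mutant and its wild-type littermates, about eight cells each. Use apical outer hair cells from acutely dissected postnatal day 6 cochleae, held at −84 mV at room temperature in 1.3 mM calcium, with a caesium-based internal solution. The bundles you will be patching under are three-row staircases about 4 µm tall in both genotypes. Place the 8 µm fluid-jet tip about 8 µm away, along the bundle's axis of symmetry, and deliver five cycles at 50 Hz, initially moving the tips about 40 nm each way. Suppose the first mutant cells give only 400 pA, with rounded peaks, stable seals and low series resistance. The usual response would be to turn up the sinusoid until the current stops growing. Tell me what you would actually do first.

A current of 400 pA could be the mutant's true maximum or just part of its activation curve, so we should look at the waveform. Once a sinusoid opens all the available channels, further movement adds no current and the peaks flatten. Ours are rounded, which suggests we haven't reached that point.

Would pushing harder do more harm than good? Too little drive underestimates the maximum, while too much breaks tip links and also lowers it. On a 4 µm bundle, 40 nm is only about 0.6 degrees, and saturation in these young cells typically takes something like 100 to 200 nm. We are on the gentle side, with room to increase. Both genotypes have three-row staircases of the same height, so nothing suggests that the mutant needs a different stimulus geometry.

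We could move the jet closer, but that risks less even flow and disturbing the bundle, and an aligned 8 µm tip one diameter away should already cover it well. Adaptation could trim the response at 50 Hz, but it mainly shifts the operating range, which a larger deflection overcomes. Lowering calcium would relieve channel block and enlarge the current, although it would change our comparison without establishing saturation. Poor clamp is also unlikely, since an assumed 5 MΩ of series resistance costs only 2 mV at 400 pA, against a holding potential of −84 mV. Finally, apical currents are still maturing at day 6, but littermates match that age, and immaturity gives us no reason to accept an unsaturated response.

So we can be confident that the usual response is right. We turn up the sinusoid in modest steps until the peaks flatten and the current stops growing, using that same criterion in both genotypes, and take the plateau as each cell's maximum.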